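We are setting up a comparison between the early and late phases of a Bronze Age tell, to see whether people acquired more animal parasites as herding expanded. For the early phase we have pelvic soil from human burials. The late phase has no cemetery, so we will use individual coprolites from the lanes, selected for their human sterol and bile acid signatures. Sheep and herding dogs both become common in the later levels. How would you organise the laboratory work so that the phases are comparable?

Confirm the producer of every lane coprolite by DNA before comparing the phases. Pelvic soil is tied to a human skeleton, so it has much less need of this. Your late samples have only their lipids, and a human signature can coexist with abundant dog DNA. Any dog droppings would enter the late group alone and could create exactly the rise you are looking for.

Shotgun sequence extracts from about 0.25 g of interior material, whatever the specimen's appearance, aiming for 2–4 million reads. Assign deduplicated reads of at least 24 bases using a broad database that includes sheep, dogs and humans. Tabulate dog counts, human counts and dog/(dog + human). Verify short fragment lengths and terminal C-to-T damage, and weigh dog consumption or contamination as explanations. Neither a cutoff nor an error rate is established, so use blanks, lane sediment and well-attributed coprolites as your reference points.

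Then compare the phases by microscopy, admitting only coprolites that both tests call human. Report dog-dominated specimens as conflicting and possibly canine, and leave DNA failures unassigned.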